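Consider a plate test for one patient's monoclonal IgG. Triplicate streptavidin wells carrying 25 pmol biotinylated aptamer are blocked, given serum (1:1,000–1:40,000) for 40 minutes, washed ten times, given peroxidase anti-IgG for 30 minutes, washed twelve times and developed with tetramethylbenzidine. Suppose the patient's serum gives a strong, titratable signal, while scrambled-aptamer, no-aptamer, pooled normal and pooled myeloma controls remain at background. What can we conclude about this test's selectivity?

The test is selective for this patient's monoclonal IgG relative to the sera tested, and detection depends on the aptamer's sequence.

The blank no-aptamer wells show that the patient's IgG is not simply sticking to streptavidin or the blocked plastic. The blank scrambled-aptamer wells show that it does not bind DNA indiscriminately. Pooled normal serum supplies a large variety of ordinary IgG, and pooled myeloma serum supplies other abundant monoclonal antibodies, yet neither registers. The signal also falls with dilution, as expected for capture of a serum analyte.

Could so much washing flatter the result by removing weakly bound serum components? It certainly removes them, but that is how a plate immunoassay achieves selectivity. The controls receive the same washes, as will every future sample, so material that washes away cannot cause a false signal in use. It would matter only if we were claiming selectivity in a wash-free format. Under this protocol, the test distinguishes the patient's antibody from both normal IgG and the other myeloma antibodies in the pool.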